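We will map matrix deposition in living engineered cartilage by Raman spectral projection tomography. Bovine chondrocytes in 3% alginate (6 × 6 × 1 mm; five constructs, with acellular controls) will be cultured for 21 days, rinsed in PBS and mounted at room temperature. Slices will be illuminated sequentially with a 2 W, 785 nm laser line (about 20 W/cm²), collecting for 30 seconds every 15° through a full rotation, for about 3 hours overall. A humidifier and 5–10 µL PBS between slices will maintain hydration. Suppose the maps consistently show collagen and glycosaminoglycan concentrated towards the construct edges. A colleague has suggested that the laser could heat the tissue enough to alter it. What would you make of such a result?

Let's begin with the signal, which comes from molecular vibrations, including collagen's amide and proline bands and glycosaminoglycan sulfate. Alginate overlaps some carbohydrate bands but has neither protein nor sulfate. If matrix were uniform, could we still see a rim? Edge optics or drying could brighten it, but they would also brighten alginate bands and should appear in our acellular controls. With humidification and added PBS, substantial drying is unlikely, and matrix-to-alginate ratios give us a direct check.

Heating depends on absorbed power. Water absorbs only roughly 0.2–0.3% per millimetre at 785 nm, and our constructs are essentially unpigmented, so we deposit roughly 5–30 mW. That suggests warming of a few degrees, perhaps ten, from room temperature. We would need about twenty degrees to start injuring cells, and more to denature collagen fibrils. Three hours is also far too short for stressed cells to rebuild a pattern laid down over 21 days.

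We should therefore read the maps as real, preferential matrix accumulation near the edges, assuming the acellular controls show no matching pattern. Better nutrient access at the periphery is a plausible cause, although the maps alone don't establish it. Laser heating is an unlikely explanation.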